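Can a tagged gene speak for the normal one? In yeast screens for genes whose extra copies cure a defect, a protein with an accidental tail or a detection tag can rescue when the native protein cannot. The mechanism is unknown. A seemingly neutral addition can decide a screen's outcome, and only an untagged comparison reveals it.

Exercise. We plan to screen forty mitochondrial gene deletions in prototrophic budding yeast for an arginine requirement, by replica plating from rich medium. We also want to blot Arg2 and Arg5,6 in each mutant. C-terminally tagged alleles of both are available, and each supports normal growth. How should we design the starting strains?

Solution. Combining the alleles would modify two members of one assembly before any deletion was made. Small disturbances can add up, and mutations can worsen or relieve them. As with the tailed protein, we might credit a gene with a phenotype that depends on tags. Here the starting strain itself could fail, making most deletions look like hits.

Screen in untagged cells, and blot separate single-tagged derivatives. The two tags together can cause arginine auxotrophy, probably by destabilising the assembly. Binding maps offer no assurance, since cleavage of Arg5,6 should leave Arg2's kinase partner untagged. Nor does one background vouch for another: deleting SAM5 rescues this pair but makes tagged Arg7 with tagged Arg5,6 fail. Before blotting, spot washed dilutions of each derivative beside its untagged mutant on minimal medium with and without 1 mM arginine, and keep those that match.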